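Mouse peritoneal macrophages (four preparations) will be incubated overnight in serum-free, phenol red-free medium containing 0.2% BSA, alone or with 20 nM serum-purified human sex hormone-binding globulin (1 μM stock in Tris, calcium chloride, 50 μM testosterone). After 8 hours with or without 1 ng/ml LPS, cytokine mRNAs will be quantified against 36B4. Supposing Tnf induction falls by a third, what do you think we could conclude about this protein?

Attributing the fall in Tnf to SHBG requires that the protein be the only meaningful difference between the cultures. Serum-purified SHBG can bring bound steroid with it, although at 20 nM it could carry only about 20 to 40 nM, depending on whether the concentration refers to monomer or dimer. The much larger source here is the storage buffer. Diluting a 1 μM stock to 20 nM is a fiftyfold dilution, so the treated cells also receive 1 μM testosterone, while the medium-only controls receive none.

That is at least a twenty-fivefold excess over the SHBG binding sites. The 0.2% BSA, about 30 μM, binds testosterone only weakly, leaving roughly several hundred nanomolar free. This is far above physiological free concentrations and enough to saturate androgen receptors. Androgens can dampen macrophage responses to LPS, including Tnf expression, and an overnight incubation allows time for that. The carried-over hormone could therefore plausibly account for the whole reduction. Four preparations and normalisation to 36B4 cannot separate the explanations, because every SHBG-treated well contains both agents.

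The essential comparison is SHBG against an identical dilution of its storage buffer, including the testosterone, with and without LPS. Buffer lacking testosterone would then show how much the hormone does alone. To test the protein more directly, remove the steroid by charcoal treatment and buffer exchange, measure the residual testosterone, and confirm that the SHBG still binds ligand, since it is less stable when unoccupied. Dialysis alone may leave bound hormone behind.

As designed, you could conclude only that the SHBG preparation, including about 1 μM testosterone, lowers Tnf induction by a third. The result would not establish that SHBG itself has any anti-inflammatory activity.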